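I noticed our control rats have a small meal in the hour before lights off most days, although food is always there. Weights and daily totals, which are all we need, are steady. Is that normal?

Yes, that's normal. Rats with free access to food commonly start eating towards the end of the light phase, as their body clock anticipates the night. With weights and daily totals steady, there's nothing to fix. Just keep weighing the food at the same time each day, ideally earlier in the light phase, so that meal always falls in the same day's total.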